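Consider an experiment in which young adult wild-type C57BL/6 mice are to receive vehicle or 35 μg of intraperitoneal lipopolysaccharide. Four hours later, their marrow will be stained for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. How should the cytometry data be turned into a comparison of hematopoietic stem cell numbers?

Let N be the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ count and f its CD201⁺ fraction. Requiring CD201 yields N × f, so:

Measured ratio = (treated N / vehicle N) × (treated f / vehicle f).

Here the first factor stays near one, while the second falls markedly. Their product therefore tracks CD201 positivity, which can fall without any cell disappearing. Separating the factors exposes both, though it does not establish which gate best captures functional stem cells. Compare groups using N, and report f, N × f and CD201 intensity alongside it.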